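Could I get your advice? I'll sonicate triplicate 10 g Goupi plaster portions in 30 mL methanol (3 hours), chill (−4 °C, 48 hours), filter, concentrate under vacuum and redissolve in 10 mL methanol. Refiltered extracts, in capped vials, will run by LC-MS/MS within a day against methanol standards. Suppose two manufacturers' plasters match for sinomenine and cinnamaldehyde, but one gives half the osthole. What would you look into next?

Before tracing ingredients, I would consider whether the workup could halve osthole alone. Methanol sonication is usually applied to powdered herbs, which are porous and readily wetted. Goupi plaster is a sticky mass of oil and lead soaps, and osthole, your most lipophilic analyte, is the likeliest to stay in it or leave with the chilled fat. As a rough illustration, equal affinity for base and methanol would give about 75% recovery at your proportions. Halving that would require the other base to hold osthole about five times more strongly. That is unlikely between two traditional bases, and poor solvent penetration should also have affected the other two compounds.

Losses while the vials await injection are less plausible still. Osthole is a stable coumarin of low volatility, and it would have to fall by half within a day in capped methanol, in just one manufacturer's extracts. Cinnamaldehyde is more volatile and reactive, yet it matches.

I would treat the difference as probably real and look next at the herbs that supply osthole, chiefly Cnidium fruit and also Angelica pubescens root. Compare the manufacturers' amounts, botanical identity and raw material osthole content, then how hot and how long they fry those herbs in the oil. Sinomenine and cinnamaldehyde come from other ingredients, so they can easily match while osthole differs. Further lots will show whether this is one batch or a consistent practice, and re-extracting the residues is a cheap check on recovery if the bases turn out to differ.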